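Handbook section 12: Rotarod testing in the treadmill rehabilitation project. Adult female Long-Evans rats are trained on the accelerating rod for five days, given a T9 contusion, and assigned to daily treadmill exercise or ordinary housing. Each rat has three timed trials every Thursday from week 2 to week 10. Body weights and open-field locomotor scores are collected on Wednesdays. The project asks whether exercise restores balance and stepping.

1. Fix the following rules before testing. Up to about half of trained rats may not try after injury, and automatic zeros would add noise and dilute group differences.
2. Film each placement and, blind to group, record whether the rat grasps with its forepaws and tries to hold on before writing any time. T9 lesions spare the forelimbs, so even paraplegic rats can attempt.
3. Time every attempt, giving 0 s for immediate inability. Dropping these zeros would overstate recovery.
4. If the rat jumps, lets go without effort or never grasps, check for pain, illness and cage-lid grip. Rest it and retry up to twice, then code refusal and leave latency blank, since ability went unmeasured.
5. Average attempted trials per session. Sessions without attempts are missing.
6. Report refusals by group and week. Reanalyse with refusals as zeros and state whether the conclusion changes, because refusal may reflect impairment.
7. Have a second blinded rater check the videos, since the criterion is unvalidated. Review zeros from rats with weight-supported open-field steps.
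8. Keep open-field scores primary unless a pilot shows good participation, because refusals reduce the usable sample.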